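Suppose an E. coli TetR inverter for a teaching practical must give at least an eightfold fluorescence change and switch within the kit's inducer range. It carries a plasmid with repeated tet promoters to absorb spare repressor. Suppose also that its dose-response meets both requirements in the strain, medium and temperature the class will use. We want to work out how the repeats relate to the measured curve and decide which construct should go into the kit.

Begin with where the repressor goes.

1. The number of decoy sites per cell is S = repeats × operators per repeat × plasmid copy number. Fifteen repeats of two operators, at ten plasmids per cell, give 300 sites.
2. Active TetR is either free or bound. Neglecting the few sites at the reporter, the total is T = R + Sθ, where R is free repressor and θ is the fraction of decoy sites occupied.
3. Assume, as a simplification, that sites bind independently at equilibrium. Then θ = R/(D + R), where D is an effective dissociation constant in the same units as R.
4. The reporter responds to R. In this model, equal site counts give equal output only if the arrays also share D, which counting cannot establish.

That last condition matters when one design is exchanged for another. In E. coli, bare TetR operators change output more than equally numerous operators within intact promoters. The model can represent this as a smaller D, but does not identify the cause. Someone needing a stronger decoy should therefore choose bare operators with varied spacers.

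5. To find whether more strength is needed, describe the measured curve by f(I) = αk + kKⁿ/(Kⁿ + Iⁿ), with inducer concentration I, leak αk, amplitude k, midpoint K and steepness n.
6. Output runs from αk + k without inducer to αk at saturation, so the fold change is 1 + 1/α. An eightfold change requires α ≤ 1/7, and the transition around K must lie within the kit's range.

By our supposition, the present construct satisfies both requirements in the very cells and conditions the class will use. Nothing is being predicted from site count, and there is no shortfall to correct. A stronger decoy could even reduce sensitivity tenfold or more, moving the switch out of range. The existing promoter array goes into the kit.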